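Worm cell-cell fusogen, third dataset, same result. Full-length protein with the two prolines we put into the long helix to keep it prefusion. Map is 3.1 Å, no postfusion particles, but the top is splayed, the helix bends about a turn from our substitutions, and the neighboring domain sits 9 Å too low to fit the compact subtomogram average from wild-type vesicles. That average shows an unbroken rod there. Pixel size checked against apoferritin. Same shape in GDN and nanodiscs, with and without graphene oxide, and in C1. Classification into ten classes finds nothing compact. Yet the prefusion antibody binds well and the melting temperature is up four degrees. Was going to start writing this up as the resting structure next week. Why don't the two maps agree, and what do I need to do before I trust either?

My best bet is that the prolines are holding the protein open. The helix bends a turn from two helix-breaking substitutions, exactly where wild type shows a rod, and that could both splay the top and displace the neighboring domain. Prolines stabilize a prefusion state when they sit in a loop or hinge. In a helix that is straight both before and after fusion, they can penalize both states and trap something in between, as H516P does in herpes simplex gB. So losing postfusion particles doesn't mean you've kept the resting state. The antibody only reports that its epitope survives, and an open shape can melt higher. I'd hold off calling this the resting structure.

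The next possibility is that extraction relaxes the protein, through loss of native membrane, packing or a partner, which nanodiscs wouldn't necessarily restore. Less likely, the subtomogram average is biased or too coarse to show a bend. Your controls make calibration, grid effects and symmetry unlikely, so a fourth dataset won't help.

The maps differ in both sequence and environment, so separate those. Purify wild type identically for single particle analysis, since a gently extracted full-length fusogen may stay mostly prefusion unaided, and do tomography on mutant vesicles. Compact purified wild type, or splayed mutant in vesicles, implicates the prolines. Compact mutant in vesicles implicates extraction. If wild type goes postfusion on purification, rely on the vesicle comparison.

This week, check the average by refining independent half sets from a featureless reference, then from your splayed map filtered to 40 to 60 Å. It should return to compact both times. Also filter your 3.1 Å map to the average's resolution to confirm that the bend would be visible.

If the prolines are responsible, revert them. If wild type needs stabilizing, use the compact fit to choose an interdomain disulfide between residues that separate on splaying, cavity-filling substitutions, or prolines in real loops or a helix's first turn. Screen by negative stain for compactness, since binding and melting temperature have already passed the splayed form. Wild type with the prefusion Fab added before extraction is a good fallback. Your present map remains reportable as an engineered construct. It may represent a natural intermediate, but that would need evidence from wild type, so look there for a matching minor class.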